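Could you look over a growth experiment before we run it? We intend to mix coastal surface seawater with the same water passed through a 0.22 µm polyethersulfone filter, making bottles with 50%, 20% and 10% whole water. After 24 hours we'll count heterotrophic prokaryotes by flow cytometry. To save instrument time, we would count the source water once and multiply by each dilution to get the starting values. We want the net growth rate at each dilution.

The most important change is to count every mixture at the start. About one in ten of these cells passes such a filter, so your diluent brings cells of its own. Those cells tend to be smaller and occur in different taxonomic proportions from the retained ones. Your calculation would credit their presence to growth, adding about 0.4 per day in the 20% bottles and more in the 10% bottles.

1. Prepare each batch of diluent with the membrane and volume you will really use, since passage differs among membrane materials. Stain whole water, fresh filtrate and a cell-free blank, and run all three at identical settings that pick up small, dim cells.

2. If the filtrate reads above the blank, calculate the passage fraction as f = (filtrate − blank)/(whole water − blank). If it does not, treat starting carryover as negligible. If you cannot get these counts, take f as 0.12 for polyethersulfone.

3. Plan your starting abundances with N₀ = N × [D + (1 − D) × f], where N is the whole-water abundance and D is the whole-water fraction. With f = 0.12, your three mixtures will begin at about 1.1, 1.5 and 2.1 times the values you intended to use.

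4. If that is too many cells for your purpose, first try a 0.1 µm filter. Recount the result, as some cells may get through that too.

5. Set up a bottle of filtrate alone and incubate it with the others. Do this even when the initial count matches the blank, because any cells that pass may multiply.

6. Count each mixture immediately after mixing and again at 24 hours. Subtract only the cell-free blank. Subtracting the filtrate would remove real cells from your totals.

7. Report net growth for each bottle as ln(Nₜ/N₀)/t, using its own measured N₀ and t = 1 day.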